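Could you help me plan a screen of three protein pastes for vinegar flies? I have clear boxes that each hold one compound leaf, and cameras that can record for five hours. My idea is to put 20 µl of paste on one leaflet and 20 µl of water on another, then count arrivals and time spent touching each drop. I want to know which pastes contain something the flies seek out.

Make plain agar your main control. Flies can visit a non-nutritive gel several times as often as water and linger there, sometimes about as much as at food. A paste could therefore beat water whatever its ingredients.

Dissolve agar in water by heating, add nothing else, and dispense 20 µl drops warm enough to flow without scalding the leaf. Start at 1–2%. That range is unvalidated, so check without flies that the drops stay raised and paste-sized for five hours.

In separate boxes, run each paste against agar, the pastes against each other, and agar against water. The last pairing measures the response to the blank itself, which matters because evidence for this effect comes from one laboratory strain. Use opposite leaflets, randomise sides and supply drinking water separately. Note drying times and keep scoring dried spots.

With boxes as replicates, compare visits by a paired test and model contact time separately. Report paste-to-agar ratios with confidence intervals for each pairing. Credit a paste's ingredients only if it beats agar.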